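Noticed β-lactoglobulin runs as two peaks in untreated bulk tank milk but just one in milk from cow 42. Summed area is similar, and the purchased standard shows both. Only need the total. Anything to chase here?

Nothing to chase. The two peaks are almost certainly the common genetic variants of β-lactoglobulin, A and B. Bulk milk and the standard are pooled from many cows, so they contain both, while cow 42 will be homozygous and make just one. The similar summed area fits that.

For the total, I'll add the two areas in the standard, calibrate on that sum, and apply the same integration window to every sample, including hers. The variants have close enough UV responses to share one curve.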